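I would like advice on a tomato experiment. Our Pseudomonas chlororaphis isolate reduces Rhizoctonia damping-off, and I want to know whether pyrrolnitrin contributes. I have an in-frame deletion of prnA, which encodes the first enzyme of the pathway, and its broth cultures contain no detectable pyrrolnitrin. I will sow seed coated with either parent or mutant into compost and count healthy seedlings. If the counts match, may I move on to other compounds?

Add an in-frame deletion of a later step, such as prnC, in the same parent before moving on. Your prnA mutant retains the enzymes that convert 7-chlorotryptophan to pyrrolnitrin. If compost supplied that intermediate, it might produce the antibiotic there despite making none in broth.

Compare all three strains on seed in your compost. Also culture each with a non-inhibitory dose of 7-chlorotryptophan, including solvent and intermediate-only controls, and measure both pyrrolnitrin and fungal inhibition. If feeding restores production, the prnA mutant cannot exclude the compound. The precedent is DAPG in one Pseudomonas protegens strain lacking GacA, so your pathway needs its own check.

Suspect an outside precursor if only the late deletion weakens protection and feeding rescues only the early one. In that case, complement the late deletion, compare colonization and measure both compounds in the compost. If both deletions weaken protection, internal synthesis is likely.

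Move on if neither does, since the strain's own pyrrolnitrin is then probably dispensable. With matching counts from prnA alone, keep it on your list.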